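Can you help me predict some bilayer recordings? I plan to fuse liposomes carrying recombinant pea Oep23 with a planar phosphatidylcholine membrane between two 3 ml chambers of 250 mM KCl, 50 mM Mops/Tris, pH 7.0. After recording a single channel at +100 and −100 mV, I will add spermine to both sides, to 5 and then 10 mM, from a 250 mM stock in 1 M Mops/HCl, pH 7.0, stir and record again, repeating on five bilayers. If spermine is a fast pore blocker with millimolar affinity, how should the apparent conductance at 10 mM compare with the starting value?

The main thing to check is what else arrives with the spermine. Reaching 10 mM takes about 125 µL of stock per chamber, which dilutes the KCl by 4%, to 240 mM, and adds about 40 mM Mops and roughly 20 to 40 mM chloride, depending on how the stock was made. Those changes partly offset each other, and Mops and spermine carry current poorly compared with potassium. I would expect them to shift unblocked conductance by roughly 10% at most. Symmetrical addition creates no lasting gradient, and the neutralised stock holds the pH.

Against that, fast block leaves a fraction 1/(1 + [spermine]/Kd) of the current. At 10 mM, that is about 9% for a Kd of 1 mM, 33% for 5 mM and 50% for 10 mM. The solution changes would compete only if Kd were many tens of millimolar.

You should therefore see a clearly lower apparent conductance, roughly a tenth to a half of the starting value, with 5 mM giving an intermediate level. Blocking events will be too brief to resolve, so the open level will look smaller and possibly noisier. Both polarities should show block, though not necessarily equally, so analyse +100 and −100 mV separately.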